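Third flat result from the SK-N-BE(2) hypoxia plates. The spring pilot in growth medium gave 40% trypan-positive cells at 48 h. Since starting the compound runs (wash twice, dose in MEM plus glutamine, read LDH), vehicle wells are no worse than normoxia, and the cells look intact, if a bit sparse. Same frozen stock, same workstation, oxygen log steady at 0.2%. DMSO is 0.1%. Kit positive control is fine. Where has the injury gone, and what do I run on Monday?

My best bet is the missing serum. Serum drives protein synthesis, a major ATP expense, so starved neuroblastoma cells may idle and survive on glycolysis. This varies between cell types, so test it in yours. Alternatively, the denser pilot culture exhausted its glucose, whereas now the washes strip cells and fresh MEM lasts the full 48 h. Less likely, serum withdrawal is raising normoxic LDH enough to hide a difference, though intact cells argue against that.

On Monday, use cells seeded at your current density and twice that. Compare the exact pilot conditions, your current protocol with and without 10% serum, and glucose-free DMEM plus glutamine with 0, 1 or 5.5 mM glucose. Run triplicates with 0.1% DMSO, matched normoxic plates, and Triton maxima and cell-free blanks for each condition, since serum contains LDH. At 24 and 48 h, read LDH, trypan blue (including floaters) and medium glucose.

If serum restores the injury, dose in complete medium, and check whether protective compounds simply slow translation. If death tracks glucose depletion, adopt the condition giving 30 to 50% with healthy normoxic controls. If only trypan blue shows it, suspect the LDH measurement and count cells instead. If only the pilot conditions work, skip the washes and dose from a 10x stock into the existing medium.

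Coat with poly-D-lysine to limit cell loss, and equilibrate the dosing media in the workstation overnight, since fresh medium carries oxygen for hours.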